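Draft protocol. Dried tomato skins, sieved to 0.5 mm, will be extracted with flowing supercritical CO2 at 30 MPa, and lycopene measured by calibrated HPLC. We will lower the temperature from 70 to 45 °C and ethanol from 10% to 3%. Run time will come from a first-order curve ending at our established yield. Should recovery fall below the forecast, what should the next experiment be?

Comments. The curve's endpoint is inherited from conditions that you are abandoning. When a fit is denied one adjustment, it makes another, often with little visible strain. In NMR analysis of fats, allowing only one signal shape per crystal form can report a form that is absent, probably because its term soaks up what the other shapes miss.

Your only adjustable term is the rate. If the milder fluid releases less lycopene altogether, the fit will describe the missing pigment as late, and encourage ever longer runs.

Weaker conditions can lower the plateau in plant extractions, but they can also keep extracting until they nearly catch up. Published results disagree, so for these skins it is a suspicion to test before adding hours.

1. Run both conditions on one lot, taking timed fractions to at least double the established duration.
2. Plot cumulative lycopene per gram against F, the solvent passed per gram, without scaling either curve to its endpoint.
3. Fit Y = A × (1 − exp(−kF)), with separate A and k for each condition.
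4. If the milder curve is still climbing, use its late fractions to judge extra time. If it has flattened low, strengthen the conditions, varying ethanol and temperature together.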